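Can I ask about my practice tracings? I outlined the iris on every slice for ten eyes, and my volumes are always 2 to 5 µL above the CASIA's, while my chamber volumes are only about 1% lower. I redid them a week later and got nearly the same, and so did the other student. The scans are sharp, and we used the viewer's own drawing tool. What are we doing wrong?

Probably nothing. The CASIA's automatic outline tends to miss some iris even on sharp scans, because pigment obscures the root and the pupil margin blends into the lens. Careful tracing typically adds a few µL of iris and trims the chamber by about 1%, just as you found.

Software versions may differ, so overlay your outline on the automatic one for a few slices from the eyes that differ most, and check these places:

- The root is likeliest. Trace to the ciliary body junction even if the software stops short, keeping the same scleral spur positions. A little extra area counts heavily that far from the axis.
- At the pupil, follow the iris to its tip.
- The software often puts the angle recess too far back, inflating the chamber. Use the true apex, and check the front of the lens too.
- At the back of the iris, the signal fades through the pigment epithelium. Fix the display contrast and follow its outer border without including the blur beyond.
- At the front, zoom in and check that you aren't drawing just outside the surface or bridging crypts.

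If the outlines match but the volumes don't, ask the manufacturer how each volume is calculated.

The CASIA isn't ground truth, so don't train yourselves to copy it. The root is uncertain by hand too, so have an experienced grader review a couple of eyes, write down your rules, report the offset with a Bland-Altman plot, and stick to one method within a study.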